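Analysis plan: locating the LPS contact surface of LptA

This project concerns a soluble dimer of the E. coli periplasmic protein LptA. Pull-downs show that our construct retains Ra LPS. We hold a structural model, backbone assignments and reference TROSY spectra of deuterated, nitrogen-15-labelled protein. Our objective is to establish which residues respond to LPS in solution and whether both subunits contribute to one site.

The primary ligand will be purified smooth LPS, because its O-antigen aids dispersal. Ra LPS can work in a pull-down yet supply too little accessible ligand to move NMR peaks. No negative result with rough LPS will be accepted without a smooth-LPS retest.

Spectra will be collected at 0, 0.1, 0.2, 0.4 and 0.8 mg/mL in detergent-free 50 mM phosphate, pH 8, with 150 mM NaCl. Weak responses will prompt extension towards 2 mg/mL.

Each addition will depend on intensities holding relative to the LPS-free spectrum. Domain-wide loss will be reported as probable micelle binding, without assigning a site.

Residues will count as perturbed when √(ΔδH² + (0.14ΔδN)²) exceeds twice the standard deviation of all shifts. Vanishing peaks will be listed separately. We will assess clustering on the complete dimer, including its interface. We anticipate small shifts without a plateau and will report neither a Kd nor a ligand pose.

Because precedent is confined to one laboratory-purified serotype in this transport system, we will test our preparation on one sample before committing the rest.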